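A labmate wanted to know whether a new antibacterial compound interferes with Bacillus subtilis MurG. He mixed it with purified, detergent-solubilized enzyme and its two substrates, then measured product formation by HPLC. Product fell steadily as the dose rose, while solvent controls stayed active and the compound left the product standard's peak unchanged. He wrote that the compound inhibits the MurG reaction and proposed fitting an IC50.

He should go ahead. A change in MurG can mislead when the readout is its location in living cells, because depolarization clusters fluid membrane domains and creates large foci much as lipid II binders do. There, the remaining small foci and cytosolic signal need scoring. His reaction contains solubilized enzyme, with no membrane potential to collapse, and he measures product directly. The decline therefore supports inhibition of the reaction. He can fit initial rates against concentration as usual and report the IC50 with the substrate concentrations used.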